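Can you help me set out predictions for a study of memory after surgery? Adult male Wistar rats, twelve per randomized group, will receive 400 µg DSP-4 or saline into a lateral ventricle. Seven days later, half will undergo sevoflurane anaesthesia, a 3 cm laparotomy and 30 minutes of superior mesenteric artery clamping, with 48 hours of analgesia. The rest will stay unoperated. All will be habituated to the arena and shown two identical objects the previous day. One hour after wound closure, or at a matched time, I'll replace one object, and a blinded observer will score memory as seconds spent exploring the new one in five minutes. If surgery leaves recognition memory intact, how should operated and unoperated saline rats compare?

The operated rats will probably spend much less time on the new object, even with intact memory. One hour after anaesthesia, laparotomy and gut ischaemia, they will be sore, unwell and possibly sedated by the analgesic, so they will explore both objects less. Raw seconds will make that inactivity look like forgetting, and blinding cannot correct it.

Record both objects and calculate a discrimination index, which is novel minus familiar time divided by their total. Intact memory predicts similar indices, but only if the rats explore enough, which is doubtful at one hour. Move training and testing to several days after surgery, once locomotion and total exploration match the controls.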